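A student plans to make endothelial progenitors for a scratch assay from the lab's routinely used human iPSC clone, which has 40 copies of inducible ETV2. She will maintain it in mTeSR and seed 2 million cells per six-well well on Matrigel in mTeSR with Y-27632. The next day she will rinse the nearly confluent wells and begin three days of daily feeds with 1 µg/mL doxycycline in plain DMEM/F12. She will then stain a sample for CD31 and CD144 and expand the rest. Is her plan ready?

**1. The medium change when doxycycline starts is the decisive step. What makes it so?**

Purity depends on what the cells are in during ETV2 induction. High-copy cells induced in mTeSR reach only about 80% CD31+CD144+, and LaSR can give far less. Adding insulin to plain DMEM/F12 during those days also reduces the percentage.

**2. Her mTeSR contains insulin. Does she need to replace it?**

No, she does not. She uses it only to maintain and seed the cells, which is its proper role, and rinses it away before induction. All three days of doxycycline take place in plain DMEM/F12, so she can expect more than 95% double-positive cells without sorting.

**3. How should she proceed?**

She should follow her plan as written, harvesting with Accutase at 72 hours. Her expansion step covers the normal decline in cell number. She should plate about 30,000 cells/cm² on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, feed the next day, and take the cells for her scratch assay after two days.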